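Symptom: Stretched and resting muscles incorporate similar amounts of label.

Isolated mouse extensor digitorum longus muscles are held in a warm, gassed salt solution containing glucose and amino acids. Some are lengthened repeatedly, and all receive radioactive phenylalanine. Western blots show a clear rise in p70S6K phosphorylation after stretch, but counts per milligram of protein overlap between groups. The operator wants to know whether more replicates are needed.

Likely cause: The bath may not support the translational response. Krebs-Henseleit buffer can permit stretch signaling while concealing the whole increase in synthesis, even with 25 mM glucose and 1× MEM amino acids. Strong phosphorylation does not rule this out.

Remedy: Change the medium before adding replicates or reporting no effect.

1. Incubate throughout in high-glucose DMEM at 37 °C under 95% O₂/5% CO₂, renewing it every 30 minutes.
2. After 30 minutes at optimal length, apply intermittent 15% stretch for 90 minutes. Leave controls at optimal length.
3. Label during the last 30 minutes with 10 µCi/mL ³H-phenylalanine in 2.7 mM total phenylalanine.
4. Verify on a small scale that incorporation itself increases, and size the experiment from that difference and its variance.
5. Redo the signaling controls in the new medium.

Limits: The ingredient that makes DMEM work is unknown, so a single additive may not repair the buffer. Supporting data are limited, and a slight response in buffer remains possible. Supplemented buffer is still adequate for work on signaling alone.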